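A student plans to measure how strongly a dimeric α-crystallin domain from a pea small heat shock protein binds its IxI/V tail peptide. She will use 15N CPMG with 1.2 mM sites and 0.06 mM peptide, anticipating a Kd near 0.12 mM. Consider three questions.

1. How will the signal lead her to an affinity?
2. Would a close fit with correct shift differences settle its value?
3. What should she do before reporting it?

1. Dispersion arises as nuclei jump between free and bound chemical shifts, causing broadening that rapid pulsing suppresses. Fitting gives the bound fraction pB, and with excess protein, Kd ≈ total peptide/pB − total sites. Her expected pB is about 0.045, and half that value would give roughly ten times the Kd.

2. It would not. With human HSP27, a fit that equates free and bound R2 passes both tests while overestimating Kd about tenfold. Motion among bound conformations is the suspected reason. That knowledge comes from a single domain, so she must test the pea protein herself.

3. She should titrate to about 95% saturation by HSQC and compare affinities. If they agree and both states relax similarly, the simple fit stands. If they differ and groove signals remain weak, she should first check concentrations, because a peptide deficit also reduces pB. She should then impose the pB calculated from the titration, let bound R2 adjust, and report the titration's affinity.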